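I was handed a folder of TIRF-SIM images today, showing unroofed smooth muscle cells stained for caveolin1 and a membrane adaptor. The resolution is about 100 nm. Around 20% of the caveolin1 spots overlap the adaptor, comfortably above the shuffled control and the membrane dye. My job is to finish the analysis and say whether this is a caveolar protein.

What else could give me that number? Caveolae often have clathrin coats alongside, so a coat protein could match a real subset partner and clear both my controls. I need fresh samples with clathrin stained as a third color. Then I'll score every caveola and ask whether the adaptor stays above chance at isolated ones. I'll start at 150 nm from clathrin edges, a caveolar radius plus my resolution, and shift that untested threshold. If only clathrin's neighbors light up, I can't call the adaptor caveolar.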